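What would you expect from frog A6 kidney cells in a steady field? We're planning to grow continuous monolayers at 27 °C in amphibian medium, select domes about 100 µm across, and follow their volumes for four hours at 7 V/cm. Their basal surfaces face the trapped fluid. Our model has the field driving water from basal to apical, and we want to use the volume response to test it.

Ask whether your stimulus could produce the predicted outcome by another route. When it can alter a cavity's boundary as well as the flow across it, emptying no longer tells you which way that flow runs, and a wrong model can pass its test.

Your boundary is part of a monolayer that the field may set in motion. Mammalian kidney domes shrink during such migration, probably because their rims fail mechanically. I suspect yours may shrink too, though I can't be sure for A6, and you would take that as confirmation.

The difficulty for your model is that those mammalian domes expand once migration is suppressed, as apical-inward cysts do anyway. Water appears to enter the lumen in either orientation. Make your test in a motionless sheet, where I would tentatively expect swelling.

Check flat A6 cultures for movement at 7 V/cm. If they migrate, titrate the PI3K inhibitor LY294002, bracketing the 25 µM that stalls the mammalian cells and watching for reversal at higher doses. Pretreat for an hour and keep it present. Compare domes in verified stationary patches with drug-treated shams, and count shrinkage in your model's favour only after ruling out both movement and leaks.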